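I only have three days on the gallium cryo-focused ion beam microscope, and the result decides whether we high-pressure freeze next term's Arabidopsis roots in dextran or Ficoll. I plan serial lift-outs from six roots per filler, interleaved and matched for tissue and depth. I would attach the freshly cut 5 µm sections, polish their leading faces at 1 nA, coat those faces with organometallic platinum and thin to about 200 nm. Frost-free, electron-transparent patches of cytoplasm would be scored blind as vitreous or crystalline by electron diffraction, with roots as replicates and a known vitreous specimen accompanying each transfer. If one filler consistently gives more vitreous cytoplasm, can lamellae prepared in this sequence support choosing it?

Your comparison depends on the ice in each lamella still reflecting how the root froze, so the question is whether preparation could change it in either direction.

Polishing an uncoated face at 1 nA could amorphise crystalline ice and make a poor freeze look good. However, gallium damage extends only tens of nanometres, and that face becomes the front edge of a lamella extending micrometres behind it. Nearly all the scored area is out of its reach, and the platinum is in place before thinning. Thinning also damages both broad surfaces, but even allowing 50 nm on each leaves about 100 nm of interior, where crystalline ice should still diffract.

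The opposite risk is that heating crystallises vitreous material. Assuming 30 kV, 1 nA delivers 30 µW, which in an attached, cooled section implies warming of roughly ten kelvin over micrometre distances. From normal cryo-stage temperatures, that stays below devitrification at around 135 K. Warming during transfer would show in your vitreous reference, and scoring frost-free patches keeps surface ice from being mistaken for failed freezing.

Sampling could also mislead you, since vitrification varies with depth, tissue and individual freeze. You have matched the first two and treated roots as replicates, while interleaving and blind scoring cover drift and judgement. Six roots per filler could miss a subtle advantage, but you are asking about a consistent difference across roots, which this design can reveal. Scoring cytoplasm also means you are judging the tissue itself, where a vitreous layer of surrounding filler would have told you little.

None of these gives the preparation a credible way to create a false winner. Go ahead with the sequence as planned, and if one filler consistently gives more vitreous cytoplasm, choose it for next term's roots.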